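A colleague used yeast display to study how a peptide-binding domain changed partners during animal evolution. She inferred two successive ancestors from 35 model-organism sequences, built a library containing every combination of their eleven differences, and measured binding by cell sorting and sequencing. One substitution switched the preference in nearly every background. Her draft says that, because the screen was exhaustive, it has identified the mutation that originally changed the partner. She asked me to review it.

Data like these begin with an inference: software estimates two ancestors from living sequences, and their differences become the library design. If the few descendants sampled each acquired a potent residue later, the software can assign it to their common ancestor. It then enters the library and wins the screen, although it never arose on that branch. Testing every combination cannot reveal that the list was wrong.

I recommended that she first collect all usable homologs, including transcriptome sequences, concentrating on early-branching members of each descendant group and on close outgroups. She should then rebuild the tree and both ancestors, relist the differences, and check the winning site's posterior probabilities and number of origins. Absence from early branches, with presence in separate nested clades, would suggest convergence. Finding the same binding preferences in the new ancestors would not settle the matter.

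If the substitution still maps to this branch and switches the revised older ancestor, she can call it the likely cause. Otherwise she should screen the revised candidates. For now, her draft should say that it is sufficient in the backgrounds tested, with timing dependent on current sampling.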